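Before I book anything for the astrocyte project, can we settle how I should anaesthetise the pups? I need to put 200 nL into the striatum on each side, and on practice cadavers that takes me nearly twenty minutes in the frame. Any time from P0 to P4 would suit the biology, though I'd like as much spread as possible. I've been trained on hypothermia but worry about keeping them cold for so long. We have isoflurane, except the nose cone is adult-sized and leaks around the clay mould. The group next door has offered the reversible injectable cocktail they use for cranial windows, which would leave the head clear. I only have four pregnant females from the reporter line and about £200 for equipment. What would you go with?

I'd use isoflurane at P0 or P1, when spread is generally best, and spend the money on a neonatal mask. A 3D-printed one, or a cut syringe barrel with a glove diaphragm, should fit your budget. Leak-test it on a cadaver and add scavenging.

Induce at 3 to 4% in oxygen and maintain around 1.5 to 2.5%, adjusting to toe pinch and breathing. Keep pups on a 36 to 37 °C surface, and agree analgesia with your vet.

The cocktail is presumably medetomidine, midazolam and fentanyl, which can kill pups under about 48 hours old even after successful reversal. If the mask won't seal, use it at 48 to 72 hours, ideally 54 to 60 as the boundary is approximate. Reverse within 30 minutes of induction and expect somewhat less spread. Hypothermia is another fallback if you can get below about 15 minutes.

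With only four litters, start with two or three pups and confirm feeding and survival for at least 24 hours before doing the rest.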